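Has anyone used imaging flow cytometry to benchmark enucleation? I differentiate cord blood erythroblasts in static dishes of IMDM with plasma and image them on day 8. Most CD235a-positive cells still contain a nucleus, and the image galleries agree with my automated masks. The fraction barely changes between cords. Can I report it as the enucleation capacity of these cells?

Report it only as day 8 enucleation in IMDM, with the base flagged as a likely constraint. Your images can be accurate while that medium, plasma included, delivers only around half the achievable rate.

Try human plasma-like medium (HPLM), adding just 2% human serum, 3 U/mL erythropoietin and 500 µg/mL holo-transferrin. Cord cells differentiate in it, although its advantage in enucleation and cell number rests on limited evidence from adult cells. Before claiming a capacity, divide at least three cords between the two bases, hold everything else equal, and compare reticulocytes per seeded cell.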